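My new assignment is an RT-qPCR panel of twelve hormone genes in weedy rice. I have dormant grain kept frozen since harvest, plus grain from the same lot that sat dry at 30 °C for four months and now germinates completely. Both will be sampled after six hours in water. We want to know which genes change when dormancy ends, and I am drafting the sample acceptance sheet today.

Most people would require an RNA Integrity Number (RIN) of 7 and repeat any failures. That could cost me every afterripened sample, because warm storage can lower RIN by about two units despite full germination, and soaking does not promptly restore it.

I will pilot both groups side by side. If dormant controls are intact and stored replicates sit consistently near 6, I will accept them, using short amplicons and random priming throughout. Erratic or much lower scores mean troubleshooting. I will not simply adjust expression for RIN, since that could subtract the dormancy effect too.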